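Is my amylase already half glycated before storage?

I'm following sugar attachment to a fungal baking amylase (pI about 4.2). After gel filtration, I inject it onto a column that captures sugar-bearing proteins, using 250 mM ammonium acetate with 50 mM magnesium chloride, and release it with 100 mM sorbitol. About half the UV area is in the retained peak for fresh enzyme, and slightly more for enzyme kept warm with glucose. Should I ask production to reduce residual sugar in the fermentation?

A retained peak on a boronate column arises from protein held through sugar adducts plus anything adsorbed nonspecifically. For acidic proteins, high salt and magnesium can greatly enlarge the second contribution, so test your buffer before approaching production.

Drop the magnesium and load in 100 mM ammonium acetate, pH 8.6. Then vary that concentration, injecting fresh and warmed enzyme several times each. Keep the level at which fresh enzyme binds least and injections still agree. The evidence for 100 mM is narrow, so your optimum may differ.

Your weak eluent may cause an opposite error by stranding protein. Go to 400 mM sorbitol (72.9 g/L) and see that the area levels off beyond it.

Recalculate retained / (retained + unretained) from blank-subtracted 280 nm areas, listing fresh and warmed values together as apparent glycation.

Both will probably fall, so collect the peaks for intact MS. Salt should go back up only if substantial +162 Da adducts run through. Also inspect the retained material for unglycated storage products, which a fresh control cannot account for.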